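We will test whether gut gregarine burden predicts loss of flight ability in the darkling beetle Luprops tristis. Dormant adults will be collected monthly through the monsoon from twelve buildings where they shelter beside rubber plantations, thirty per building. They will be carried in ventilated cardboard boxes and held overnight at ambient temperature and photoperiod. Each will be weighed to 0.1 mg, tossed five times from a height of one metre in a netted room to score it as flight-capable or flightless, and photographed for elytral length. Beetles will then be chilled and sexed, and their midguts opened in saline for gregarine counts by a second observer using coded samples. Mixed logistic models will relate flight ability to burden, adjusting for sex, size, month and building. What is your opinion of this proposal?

Two measurements have to survive the journey from building to model, and I will take the parasite count first. Gregarines could leave in faeces overnight, but dormant beetles are not feeding and should pass little, so a single night is unlikely to reorder their burdens. Brief chilling should not destroy the parasites, and opening the midgut in saline samples where the feeding stages live. Water loss in cardboard might alter weight, but elytral length provides a stable measure of size.

The flight score is harder for me to trust. A beetle that drops to the floor may lack working flight muscles, or it may have intact muscles and simply not open its wings. These animals are being collected precisely when they are dormant and disinclined to move, and handling can make darkling beetles freeze. Keeping them at ambient temperature and photoperiod is likely to preserve that state. A one-metre fall lasts roughly half a second, and five tosses may just record the same reluctance five times.

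Would adjusting for month and building rescue this? It would absorb shared seasonal and site differences, but not differences in dormancy depth among beetles collected together. If nearly all fall, there will be little variation to analyse. If the more aroused ones fly, and have also fed or emptied their guts more recently, burden could track the score without bearing any relation to ability. That would undermine even the modest claim of prediction.

I would keep the sampling and counts, with two linked precautions. First, open the thorax during the existing dissection and grade flight muscle and hindwing condition, so that structural loss is recorded separately from failure to fly. Second, pilot the toss on naturally active beetles and on dormant ones before and after arousal, and call fallers flightless only if the test proves to distinguish incapacity from reluctance. I am fairly confident that the unvalidated toss risks measuring dormancy, though unsure how large the error would be.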